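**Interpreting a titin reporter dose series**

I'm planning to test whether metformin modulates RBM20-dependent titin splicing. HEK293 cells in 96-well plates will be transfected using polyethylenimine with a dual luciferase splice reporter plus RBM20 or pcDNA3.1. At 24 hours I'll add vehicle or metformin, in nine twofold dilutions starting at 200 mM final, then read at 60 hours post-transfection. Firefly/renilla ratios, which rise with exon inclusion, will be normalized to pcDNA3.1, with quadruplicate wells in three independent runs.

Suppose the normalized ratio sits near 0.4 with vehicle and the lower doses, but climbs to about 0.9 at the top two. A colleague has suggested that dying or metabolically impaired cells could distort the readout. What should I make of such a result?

Taken at face value, a rise from 0.4 to 0.9 would mean that about five-sixths of RBM20's repression of exon inclusion had been lost. However, the top two doses are 100 and 200 mM. As the usual hydrochloride, metformin would add roughly 200 and 400 mOsm/kg to medium that starts near 300. These concentrations are also thousands of times therapeutic plasma levels, and well above the low millimolar range that inhibits respiration in culture. After 36 hours, severe energy stress, suppressed translation and substantial cell death are expected.

The question is whether the ratio protects against that much damage. Renilla corrects for cell number and transfection only while both signals remain above background and respond proportionately. The two enzymes differ in turnover, so once synthesis stops, their ratio reflects decay and leakage of protein made earlier. As counts approach background, RBM20 and pcDNA3.1 wells can also become indistinguishable, pushing the normalized value towards 1. Dose-matched pcDNA3.1 wells would not prevent that convergence.

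Even a real increase in inclusion could be nonspecific, since severe stress can lower RBM20 expression and disturb splicing generally. The shape of the series fits these explanations: nothing changes through 50 mM, when metformin's usual metabolic actions should already be well engaged, and the response appears only where the medium becomes severely hypertonic.

The colleague is therefore very likely right, and the rise should be read as a toxic or osmotic artefact. The first check is the raw firefly and renilla counts, which will probably have collapsed at both doses, including in pcDNA3.1 wells. A viability assay and controls with 100 and 200 mM added NaCl would help identify the cause. A repeat should span roughly 10 µM to 10 mM, with any shift confirmed by RT-PCR in viable cells. As it stands, the result shows no detectable modulation of the reporter at tolerated doses.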